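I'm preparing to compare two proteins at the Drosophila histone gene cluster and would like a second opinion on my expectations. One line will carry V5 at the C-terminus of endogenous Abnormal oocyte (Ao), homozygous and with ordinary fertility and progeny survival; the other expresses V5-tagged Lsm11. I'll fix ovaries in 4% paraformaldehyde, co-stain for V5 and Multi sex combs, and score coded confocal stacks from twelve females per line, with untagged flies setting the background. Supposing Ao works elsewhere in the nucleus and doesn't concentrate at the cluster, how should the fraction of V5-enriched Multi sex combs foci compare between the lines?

I'll begin with what each stain should mark. Multi sex combs identifies the histone locus body, which assembles on the histone gene cluster. Lsm11 belongs to the U7 snRNP that processes histone transcripts and concentrates in that body, so it is a suitable positive control using the same epitope and antibody.

My first question is whether V5 could disturb Ao enough to misrepresent its location. Loss of ao causes a maternal-effect reduction in progeny survival, so homozygous tagged females with normal fertility and progeny survival are good evidence that the protein works. The tag would have to abolish normal localisation while sparing that function. I can't strictly exclude this, but it is unlikely for a small tag at the endogenous locus.

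Next I wonder whether Ao elsewhere in the nucleus could be scored as present at the foci. Diffuse nuclear signal could exceed the untagged background everywhere, including over Multi sex combs. However, the score is enrichment, so I would require a focus to be brighter than the surrounding nucleoplasm. Chance overlap with other Ao concentrations should then affect only a small share of foci in confocal stacks. Any bleed-through from the Multi sex combs channel would also appear in the untagged flies.

Finally, Ao might be too scarce to see. That wouldn't change the predicted comparison, but it would limit what a negative means, because Lsm11 staining proves only that V5 can be detected at the body. Seeing Ao-V5 elsewhere in the nucleus, or on an ovary blot, would strengthen the interpretation.

On your supposition, I expect a much higher fraction of V5-enriched foci in the Lsm11 line, probably most foci in comparable egg chamber stages. The Ao line should give a fraction at or near the untagged background, even if its nuclei show clear V5 staining elsewhere.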